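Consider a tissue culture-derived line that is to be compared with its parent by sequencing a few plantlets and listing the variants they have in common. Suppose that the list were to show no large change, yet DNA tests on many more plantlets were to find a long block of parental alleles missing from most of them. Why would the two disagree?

Begin with what is sampled. Such a line can be genetically mixed, both between plantlets and inside each one. That mixture is the established reason for this outcome on one chromosome of one triploid banana line. The losses themselves are probably single-copy deletions, though recombination could also produce them.

If a fraction f of plantlets shows the loss, k independent samples all show it with probability f^k. The shared list omits it with probability 1 − f^k. At f = 0.9 and k = 3, that is roughly one time in four, even with perfect sequencing. More replicates make omission likelier.

It follows that, whatever the crop, agreement should be kept for identifying point markers and dropped for large events. Take well-covered sites heterozygous in every parent sample, plot those turning homozygous in each plantlet separately, and retain any cluster spanning neighboring genes.

A few samples cannot estimate f well, so genotype DNA from dozens of plants. One organ cannot represent a chimera, so test roots, stems and leaves in a few, beside the same parent organs.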